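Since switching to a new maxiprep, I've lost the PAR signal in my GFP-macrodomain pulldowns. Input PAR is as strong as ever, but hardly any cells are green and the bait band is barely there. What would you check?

I'd check the maxiprep first, because this looks like failed transfection. Few green cells and little bait leave almost nothing to pull down PAR, while the strong input shows that PAR production is fine.

Most likely there is less good plasmid than the reading suggests, since RNA and genomic DNA inflate A260. Run about 200 ng of each prep, uncut and with a diagnostic digest. If the new one is faint, requantify with a DNA-specific dye and adjust the amount. If it is mostly nicked or degraded, remake it. Next comes carryover of endotoxin, salt or ethanol. Cell death after transfection suggests endotoxin and calls for an endotoxin-free prep, while an A260/230 well below 2 suggests salt, which reprecipitation and a 70% ethanol wash should fix. An unexpected digest means a wrong or rearranged plasmid, so go back to a verified stock.

The quickest functional test is to transfect old and new preps side by side, using any trusted GFP plasmid if the old one is gone, and look the next day. If only the new prep fails, remake it from a fresh colony and sequence it. If both fail, try fresh transfection reagent and low-passage cells at 70 to 80% confluence.

Leave the pulldown conditions alone, and check for green cells before committing beads to the next harvest.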